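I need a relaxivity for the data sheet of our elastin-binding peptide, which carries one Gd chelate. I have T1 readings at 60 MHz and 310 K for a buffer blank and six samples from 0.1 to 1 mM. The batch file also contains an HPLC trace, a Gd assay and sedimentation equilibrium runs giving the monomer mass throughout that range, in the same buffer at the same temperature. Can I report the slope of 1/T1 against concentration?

Relaxivity depends on how fast a chelate tumbles, so one slope can mislead when a peptide forms slower assemblies as its concentration rises. Your sedimentation runs show that this probe remains monomeric under the conditions you used, so go ahead with the ordinary fit.

Fit 1/T1 = intercept + r1 × c, using seconds and the assayed concentration in mM Gd. Check the residuals and confirm that the intercept matches your blank. Report the slope in mM⁻¹ s⁻¹ with its uncertainty, stating the buffer, 60 MHz and 310 K.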